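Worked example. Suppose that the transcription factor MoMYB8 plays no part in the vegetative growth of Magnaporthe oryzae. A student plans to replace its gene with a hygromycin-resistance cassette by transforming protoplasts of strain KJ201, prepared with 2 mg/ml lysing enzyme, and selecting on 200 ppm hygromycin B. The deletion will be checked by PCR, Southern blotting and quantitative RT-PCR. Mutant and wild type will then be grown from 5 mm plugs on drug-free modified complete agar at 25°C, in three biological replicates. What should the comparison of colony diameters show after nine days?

Let's start with what sets a colony's diameter: how soon hyphae leave the plug, and how fast their tips then extend. We have assumed that MoMYB8 affects neither, so any difference would have to come from making the mutant or setting up the plates.

Could the protoplasting or selection leave a mark? Stripping the wall is stressful, but the transformant rebuilds it and grows through many rounds of nuclear division before we cut a plug. Hygromycin carried over in a 5 mm plug would be diluted into drug-free agar, and the mutant is resistant anyway. Making the resistance enzyme costs a little, but to shift the diameter by several millimetres it would have to slow extension by roughly 5 to 10%, which we wouldn't expect from this routine marker on rich medium.

Could we have changed something else in the genome? An extra insertion, a disturbed neighbouring gene or a chance mutation could slow an individual transformant. PCR and the Southern blot test for correct replacement and, with a cassette probe, extra copies, while RT-PCR confirms that the transcript is gone. They won't reveal a point mutation elsewhere, but one that noticeably affects growth is the exception.

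Finally, could both colonies reach the rim and only appear equal? This fungus advances roughly 3 to 4 mm a day in radius at 25°C, giving a diameter of roughly 6 to 7.5 cm after nine days. That still leaves room on a standard 9 cm plate.

So we should see essentially the same colony diameter for the mutant and KJ201, with only a few millimetres of scatter among replicates and no consistent difference between strains. The plan is sound as it stands.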